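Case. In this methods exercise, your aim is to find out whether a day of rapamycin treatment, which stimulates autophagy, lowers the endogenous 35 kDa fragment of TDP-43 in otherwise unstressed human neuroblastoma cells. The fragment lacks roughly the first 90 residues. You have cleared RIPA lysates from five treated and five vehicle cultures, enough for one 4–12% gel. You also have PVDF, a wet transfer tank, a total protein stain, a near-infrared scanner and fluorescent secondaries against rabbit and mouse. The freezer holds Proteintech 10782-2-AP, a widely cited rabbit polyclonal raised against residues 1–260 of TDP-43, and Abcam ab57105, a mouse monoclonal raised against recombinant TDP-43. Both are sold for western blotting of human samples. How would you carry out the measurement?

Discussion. The first question is whether either antibody can see the fragment. The polyclonal's immunogen shares residues 90–260 with it, so detection is plausible, but much of the response could be directed at the missing N-terminus. The monoclonal's immunogen description does not locate its epitope. From recalled product knowledge, it binds near residue 210, which the fragment retains. Neither is ruled out.

Sensitivity is less certain. In unstressed cells the fragment is likely to be faint beside full-length TDP-43, and being widely cited says little about detecting a minor band above background. Choosing one antibody would stake the only gel on a guess. Different host species and a two-channel scanner make that unnecessary, and agreement between channels would also argue against an unrelated 35 kDa protein. The antibodies might compete for nearby sites, but this should affect both groups similarly and is the smaller risk.

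Full-length protein is a tempting denominator, but rapamycin could change it too, and its signal may saturate. Total protein is the better reference. Solubility also matters, because the fragment can aggregate and clearing removes insoluble material. That cannot be repaired with these lysates, so it limits the claim to the RIPA-soluble pool.

The plan is therefore to load equal protein, about 30 µg per lane, alternating treated and vehicle samples beside a ladder, and to run the gel until 35 and 43 kDa are well separated. After wet transfer to PVDF, total protein is imaged and the stain removed. The membrane is blocked, probed with both antibodies together, and scanned with the rabbit and mouse secondaries in separate channels. The channel with the clearer fragment in the vehicle lanes is chosen before groups are compared, with the other serving as corroboration. Fragment signal is divided by total protein, and the five cultures per group give a treated-to-vehicle ratio with a confidence interval.

Confidence is moderate that the band will be measurable. If neither channel resolves it in vehicle lanes, the result is uninformative about rapamycin. The measurement should proceed as a two-colour blot with both antibodies.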